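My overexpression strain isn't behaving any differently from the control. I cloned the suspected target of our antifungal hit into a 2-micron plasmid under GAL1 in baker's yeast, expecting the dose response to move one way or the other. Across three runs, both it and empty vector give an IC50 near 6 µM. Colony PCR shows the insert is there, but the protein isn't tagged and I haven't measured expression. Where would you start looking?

I'd start with the carbon source, because my best bet is that the protein isn't being overexpressed. Glucose represses GAL1 even when galactose is present. Pregrow both strains in selective medium with 2% raffinose, add 2% galactose for four to six hours, then run the dose response in that same medium. Keep selection throughout, and filter sterilize the galactose. Check that your background grows on galactose alone, since some lab strains induce poorly.

If you already do all that, suspect the construct. Colony PCR won't reveal a frameshift or stop codon, and primers within the insert can amplify the genomic copy of a yeast gene. Sequence the whole plasmid and check the orientation and start codon. If the gene came from Candida albicans, look for introns and CTG codons, which baker's yeast reads as leucine instead of serine.

While that's being sequenced, the quickest test is RT-qPCR on both strains under assay conditions, with endogenous GAL1 as an induction control and a sample without reverse transcriptase to catch plasmid DNA. Low GAL1 points to the medium or strain, while high GAL1 without extra target transcript points to the plasmid. Recloning under TEF1 or TDH3 bypasses induction if the gene isn't toxic. If the transcript is high, add a small tag and blot for protein, ideally confirming that the construct complements a mutant.

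If functional protein is abundant, the target may need a partner subunit that is now limiting, or it may be the wrong target. Try lowering the dosage with a heterozygous deletion or DAmP allele, which should sensitize the cells. Failing that, select resistant mutants and sequence them.

For the next run, use three independent transformants and 1.5-fold dilutions around 6 µM, and read before saturation so you can catch a modest shift. ERG11 in the same vector, tested against fluconazole, makes a useful positive control.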